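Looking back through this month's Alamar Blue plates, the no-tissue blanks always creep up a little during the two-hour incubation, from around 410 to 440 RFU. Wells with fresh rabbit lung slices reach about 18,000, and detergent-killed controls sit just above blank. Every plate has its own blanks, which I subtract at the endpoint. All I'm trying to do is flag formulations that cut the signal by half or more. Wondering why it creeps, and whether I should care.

That creep is normal, and it won't affect your calls. Resazurin, the dye in Alamar Blue, slowly converts to fluorescent resorufin even without tissue, helped by light and mild reducing agents in the medium. Small temperature and pH shifts between reads can also move the signal.

Your drift is 30 RFU against a signal of about 17,560 after subtraction, which is under 0.2%. Subtracting each plate's endpoint blank already accounts for it. With your numbers, a halving corresponds to a raw reading of about 9,220, and having killed controls just above blank shows that dead tissue contributes very little.

I'd keep the protocol as it is. For a 50% cutoff, these points matter more:

- Slice size is usually the main source of scatter. Use at least three slices per formulation and compare them with vehicle controls from the same rabbit. If they vary a lot, normalise each slice to its own reading before treatment.
- Some formulations interfere with the dye. Antioxidants can reduce it and hide toxicity, while coloured or cloudy ones can dampen the fluorescence, so rinse the slices before adding it. To check a suspect formulation, add it without tissue to fresh dye for reduction, and to already pink supernatant for quenching.
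- Borderline results deserve a repeat. I'd retest anything at roughly 40 to 60% of control on slices from another animal.

The blanks would only need attention if they began rising by hundreds or thousands of RFU, or starting higher each week. In that case, use fresh medium and a new aliquot of dye, since contamination and light exposure are the usual causes.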